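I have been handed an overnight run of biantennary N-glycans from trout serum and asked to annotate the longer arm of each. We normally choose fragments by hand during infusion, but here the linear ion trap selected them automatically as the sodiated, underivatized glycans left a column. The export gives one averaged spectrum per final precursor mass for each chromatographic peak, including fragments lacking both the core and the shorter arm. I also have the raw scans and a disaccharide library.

My first need is each scan's ancestry. The software could have reached the same mass by removing either the core or the shorter arm last, and automatic selection does not change the chemistry.

For a 1→6 linkage, I expect losses of 60, 90 and 120 Da near 5:3.5:1 when the core went last, but near 4:6:1 when the 3-arm went last. My disaccharides were never branched, so they represent only the first case. Matching the averages against them could suggest a 1→3 component that is not there.

I will therefore split the raw scans by route and divide the 90 Da loss by the 60 Da loss. A longer 6-arm should give about 0.7 and 1.5, respectively. I will call a longer 3-arm only where the 90 Da loss is at least five times both others. Values above the route's range but short of that get marked as possible mixtures.

Where only one order was acquired, I will request the reverse. I also want a known glycan run both ways, since these ratios rest on little evidence.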